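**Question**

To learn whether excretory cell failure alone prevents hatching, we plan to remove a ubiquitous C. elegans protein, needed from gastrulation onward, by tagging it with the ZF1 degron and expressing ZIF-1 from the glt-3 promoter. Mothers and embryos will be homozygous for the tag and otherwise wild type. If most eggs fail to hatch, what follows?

**Model answer**

Maternal protein escaping depletion is no special concern, since it also carries the tag.

However, one marker decides where removal happens, and markers can be shared by unsuspected cells whose loss of function is then blamed on the target. Thus an antibody against neutrophils also reduces eosinophils in allergic mouse lungs, probably because they share its target, Ly6G.

Here, damage elsewhere could be mistaken for lethal excretory failure. Like pgp-12, glt-3 drives expression in other embryonic tissues. Separately, endogenous ZIF-1 destroys tagged proteins in early somatic cells. The result therefore wouldn't locate the lethal defect.

Use the zif-1(gk117) background, and confirm that tag-only animals without a driver hatch with normal canals. Express ZIF-1 from the 785 bp T28H11.8 promoter instead, and verify in embryos that the protein vanishes from the excretory cell while persisting in its neighbours.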